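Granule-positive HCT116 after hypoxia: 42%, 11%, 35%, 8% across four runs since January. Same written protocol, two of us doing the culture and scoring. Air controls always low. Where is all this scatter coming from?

Most likely it comes from the state of the cultures going into the chamber, especially density and time since feeding. Dense HCT116 in two-day-old medium have less glucose left and consume oxygen faster than sparse, freshly fed cells, so they respond more strongly. Your results look like two groups, which could reflect two people's habits, although four runs can't establish that.

First, match each run to who cultured and who scored it, then both rescore the same coded images from one high and one low run. If the gap follows the scorer, agree a threshold, such as three distinct foci per cell. If you both see it, the difference is in the samples.

Next, compare what you each actually do. After feeding and density, I'd look at medium depth and chamber sealing, which set the oxygen the cells experience, and then the delay before fixation, since granules can start dissolving within minutes in air. Check whether your bottles differ in sodium pyruvate too, as it can suppress hypoxic granules. That isn't established for HCT116, so if they differ, test a switch to pyruvate-free medium an hour beforehand, with and without 1 mM added back.

For the next run, each prepare coverslips at about 50% and 85% confluence, either freshly fed or left for 48 hours, and expose them together. Fix within a minute or two of opening and measure glucose in the spent medium. Write the best cell number, medium formulation, volume and feeding time into the protocol. If everything agrees within that run but still drifts between days, borrow an oxygen probe and check for leaks.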